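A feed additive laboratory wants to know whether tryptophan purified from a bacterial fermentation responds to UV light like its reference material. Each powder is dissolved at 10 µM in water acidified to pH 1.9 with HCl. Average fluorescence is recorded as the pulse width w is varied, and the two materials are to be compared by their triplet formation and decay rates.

Let the triplet fraction T fill at rate b and empty at rate kt, so dT/dt = b(1 − T) − kt·T. Averaging over a pulse, before slower dark states matter, gives

F(w) = 1 − A + A[1 − exp(−λw)]/(λw),

where λ = b + kt and A = b/λ.

This assumes constant molecular brightness. In acid, however, light apparently converts cations into zwitterions about three times brighter. If conversion runs at rate p and equilibrium returns at rate k, the excess zwitterion fraction scales as p/(p + k). At pH 1.9,

k ≈ 0.8 µs⁻¹ + 0.8 µs⁻¹ mM⁻¹ × [HEPES].

Without buffer, k roughly equals kt in air, so a rise at 0.5–10 µs hides the triplet and the fit understates A. At 40 mM, k reaches about 33 µs⁻¹ and the excess becomes negligible.

Therefore, dissolve both powders in 40 mM HEPES titrated to pH 1.9. Because the mechanism is inferred, verify that curves converge across 0–40 mM at peak irradiance. Then fit several irradiances jointly, adding radical and slower dark-state terms, and compare b = Aλ and kt = (1 − A)λ.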